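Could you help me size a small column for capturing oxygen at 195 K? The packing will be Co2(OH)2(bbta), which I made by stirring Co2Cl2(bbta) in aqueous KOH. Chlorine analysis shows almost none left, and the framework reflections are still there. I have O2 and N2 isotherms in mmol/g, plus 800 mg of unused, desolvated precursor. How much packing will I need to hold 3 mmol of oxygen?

Your KOH step matters here, because it can deposit Co(OH)2, lowering uptake per gram and inflating the calculated bed size. Neither of your checks excludes that.

Remake the sorbent with a weak base first. Give the remaining precursor three 24-hour soaks at room temperature, each in 800 mL of fresh 1 M aqueous ammonia. Wash thoroughly, activate, and remeasure. Experience with these routes is mixed, so compare both batches for Co(OH)2 reflections and low carbon and nitrogen. Then divide 3 mmol by the clean solid's uptake at your oxygen partial pressure to get the minimum mass.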